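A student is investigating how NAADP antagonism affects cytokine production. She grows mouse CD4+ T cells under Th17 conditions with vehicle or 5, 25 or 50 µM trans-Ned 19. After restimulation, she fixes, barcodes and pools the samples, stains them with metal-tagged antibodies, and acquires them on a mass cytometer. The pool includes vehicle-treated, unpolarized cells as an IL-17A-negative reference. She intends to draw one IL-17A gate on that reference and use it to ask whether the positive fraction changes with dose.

**Question 1. Under what circumstances does trans-Ned 19 make a shared gate misleading?**

The trouble arises when the readout is fluorescence. Trans-Ned 19 is itself fluorescent, and in flow cytometry it can add signal to the GFP channel even when the UV laser is off. Negative cells carrying the compound may then pass a threshold drawn on vehicle cells, giving a false increase that follows dose and reproduces well. The evidence comes from a single laboratory, so users of fluorescence instruments should look for a shift in their own treated GFP-negative cells. Where there is one, they should gate each dose on negative cells loaded with that same concentration.

**Question 2. Can that mechanism affect this student's measurement?**

It cannot, because she used a mass cytometer. The instrument atomizes and ionizes each cell, then counts ions from the metal tags according to their mass. It collects no fluorescence, so light from the compound cannot enter the IL-17A channel. Her single gate is appropriate, and she has no need for a series of compound-loaded negative controls to correct for fluorescence.

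**Question 3. How should she complete the analysis?**

She should follow the ordinary workflow. First, she normalizes for instrument drift and assigns events to samples by barcode. Second, she selects intact, single CD4+ T cells, excluding dead cells by the same rule throughout. Third, she places the IL-17A threshold on the negative reference, for example at its 99.5th percentile. Fourth, she applies that threshold unchanged to every sample and divides the positive count by the number of selected CD4+ cells. Finally, she compares each dose with vehicle across independent cultures.

She can read a difference as a change in IL-17A staining. When explaining it biologically, she should also consider proliferation, because 50 µM trans-Ned 19 can partly inhibit division in these cells.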